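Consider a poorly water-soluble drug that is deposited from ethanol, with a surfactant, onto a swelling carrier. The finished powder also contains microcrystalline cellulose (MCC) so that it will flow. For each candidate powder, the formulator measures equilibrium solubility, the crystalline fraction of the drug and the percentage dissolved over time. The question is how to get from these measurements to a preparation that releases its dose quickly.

Begin with what generates a dissolution curve. Approximately,

dM/dt = (D × A / h) × (Cs − C),

where M is dissolved mass, D is the diffusion coefficient, A is wetted drug area, h is diffusion distance, Cs is solubility and C is bulk concentration.

Early on, C is small, so the rate depends on Cs multiplied by A/h. An equilibrium measurement gives Cs, and diffraction describes the solid form. Neither measures how readily water reaches the drug. A highly soluble, barely crystalline preparation can therefore be slow, and more surfactant need not rescue it.

Next, A and h depend on where the drug lands as solvent evaporates. Drying everything together might spread it thinly over MCC, speeding release, or enclose it in aggregates, slowing release. These mechanisms are unproven and laboratories see both directions, but the penalty can be about half the early release.

MCC can improve flow without ever meeting the solvent. That suggests a starting order, whose amounts are supported only for ezetimibe:

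1. Take up one part drug and 0.25–0.75 parts polyoxyl 40 hydrogenated castor oil in minimal ethanol.
2. Knead this into about 2.5 parts croscarmellose by itself.
3. Allow a day's drying at 40 °C, and sieve to around 0.3–0.85 mm.
4. Only then add MCC, until Carr's index, 100 × (tapped density − bulk density) / tapped density, is around 20% or less.

Because the equation cannot predict the ranking, you must measure it. Call this powder's ten-minute percentage dissolved L. Measure W for the identical composition dried with MCC and sieved to the same fraction, and B for a dry blend, all in replicate under the same conditions.

Then L − W isolates the order of addition, while L − B and W − B show whether each route improves on simple mixing. If W is lower than L despite similar solubility, a matrix effect is plausible. If W is highest, dry with the MCC. Finally, tune the surfactant by early dissolution within the winning route.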